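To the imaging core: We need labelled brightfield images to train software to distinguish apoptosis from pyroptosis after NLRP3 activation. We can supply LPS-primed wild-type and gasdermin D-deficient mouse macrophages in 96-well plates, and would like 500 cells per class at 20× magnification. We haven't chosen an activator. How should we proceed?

Reply: Your software will learn from appearance, so anything the activator does directly to appearance will be learned as biology. Formulation chemists meet this pattern when curcumin, for unknown reasons, dims the droplet tracer DiD and could be thought to reduce uptake.

Here nigericin can leave the knockouts swollen while apoptotic caspases are active, probably by upsetting osmotic balance. Your apoptotic examples could end up labelled lytic. Experience varies between labs, so compare activators on the first plate.

Plan on 5 mM ATP, with NLRP3-inhibited wells to identify blebbing that isn't inflammasome-driven death. Load a caspase-3/7 reporter and 0.1 µg/mL propidium iodide two hours beforehand, and image every few minutes. Both classes become reporter-positive. Label shrinking cells apoptotic when the reporter clearly precedes propidium iodide, and swelling cells pyroptotic when the signals coincide.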